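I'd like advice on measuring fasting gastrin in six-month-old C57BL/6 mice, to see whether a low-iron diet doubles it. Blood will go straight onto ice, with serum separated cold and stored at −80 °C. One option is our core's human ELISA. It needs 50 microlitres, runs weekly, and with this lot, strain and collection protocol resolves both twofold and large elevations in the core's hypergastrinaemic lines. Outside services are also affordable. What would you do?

Peptide degradation is the common fear, but your cold handling takes care of that.

Whenever antibodies raised for one species are used on another, I ask whether they can see the new target, since small structural differences can weaken binding. A human gastrin ELISA can make high-gastrin mice look normal, possibly for that reason, or through limited sensitivity or background.

Each explanation requires an assay that responds poorly to real increases in mouse serum. Your core's kit distinguishes the animals' own raised gastrin, under your conditions and at the size you care about, so that question is already answered.

Use the core's ELISA. Fast both groups equally, run duplicates with the routine high and normal controls, and report the fold change with a Welch confidence interval calculated on the log scale.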